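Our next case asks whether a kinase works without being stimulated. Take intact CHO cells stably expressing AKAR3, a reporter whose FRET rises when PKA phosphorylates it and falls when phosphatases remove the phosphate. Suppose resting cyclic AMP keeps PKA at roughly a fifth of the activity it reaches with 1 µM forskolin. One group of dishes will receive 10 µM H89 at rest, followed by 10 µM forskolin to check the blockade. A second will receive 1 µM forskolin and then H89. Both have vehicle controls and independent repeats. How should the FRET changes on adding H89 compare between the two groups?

Let's draw the reporter as two pools, with PKA filling the phosphorylated pool and phosphatases draining it. We might worry that the drain keeps pace with resting PKA and hides its activity. But those rates are equal at any steady baseline. Once we block PKA, the phosphatases carry on and FRET falls. To hide resting activity, they would have to keep the phosphorylated pool almost empty.

How likely is that? In a simple first-order model, the phosphorylated fraction is k/(k+p), where k and p are the kinase and phosphatase rate constants. As a rough illustration, if 1 µM forskolin gives 50% phosphorylation, a fifth of that activity gives 17%. If forskolin gives 80%, rest gives 44%. Even with dominant phosphatases, the resting signal only approaches a fifth of the stimulated one, so a healthy forskolin response should leave us something to measure.

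We therefore expect H89 to lower FRET in both groups relative to vehicle, with a smaller drop at rest, roughly a fifth to a half of the drop after forskolin. With effective blockade, both should settle near the same level below the original baseline, and the subsequent 10 µM forskolin should produce little rise.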